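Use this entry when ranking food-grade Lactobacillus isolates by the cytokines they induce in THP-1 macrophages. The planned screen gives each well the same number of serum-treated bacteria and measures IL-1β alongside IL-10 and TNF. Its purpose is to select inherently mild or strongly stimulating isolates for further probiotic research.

The number of bacteria added does not fix the number a macrophage takes in. THP-1 cells ingest one streptolysin O-deficient Group A Streptococcus more than its parent, and opsonization raises its uptake while reducing the IL-1β difference. Whether your lactobacilli behave similarly must be measured before a ranking is called inherent.

1. Prepare each isolate at log phase with and without pooled human serum, since one condition alone could conceal differences. Starting values borrowed from streptococci are 1:200 serum and MOI 10 for 30 minutes.
2. Add 100 µg/mL penicillin plus 50 µg/mL gentamicin for 1 hour. Check that this kills each isolate in cell-free medium, because external survivors would inflate the load.
3. Wash four times, lyse with 0.025% Triton and plate on MRS agar to count viable internal bacteria.
4. Leave parallel wells in antibiotics until cytokine collection, then plate their lysates too. Isolates that enter equally may survive unequally.
5. To confirm entry, stain bacteria in different colours before and after permeabilization. Colonies alone miss those killed early.
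6. If loads differ, repeat the isolates in both serum conditions with cytochalasin D or vehicle, verifying each block by plating or staining. This step matters because load need not explain release. Opsonization lowers Francisella-induced IL-1β in human macrophages despite much greater uptake. If blocking leaves a cytokine unchanged, do not credit uptake. If it falls, uptake is a credible contributor, though potency per bacterium is still unknown.
7. As an alternative to blocking, titrate doses and compare at equal internal loads. A gap that emerges supports the idea that extra uptake concealed weaker induction, although external doses now differ.
8. Label the ranking to match the evidence. Where loads and survival agree, describe it as made at comparable load. Otherwise, list isolates by response at equal input and put the shortlist through step 6 or 7 before selecting candidates.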